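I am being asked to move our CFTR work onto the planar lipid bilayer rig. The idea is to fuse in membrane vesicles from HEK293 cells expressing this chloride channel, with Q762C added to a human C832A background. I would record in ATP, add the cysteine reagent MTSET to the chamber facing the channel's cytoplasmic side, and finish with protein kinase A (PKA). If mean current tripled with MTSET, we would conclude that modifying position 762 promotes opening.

A current reports everything a reagent does, wherever it acts. In inside-out HeLa patches, MTSET doubles or triples the current of C832A-CFTR carrying no engineered cysteine. That finding varies from lab to lab, and its extension to bilayers is unsettled. If it carries over, our tripling could have nothing to do with position 762.

I will therefore begin with parent vesicles, prepared like the mutant's, and compare 50 µM MTSET with vehicle. For both constructs I will record over three minutes in 1 mM ATP, treat to a plateau, exchange the chamber while maintaining ATP, and add 75 nM PKA. I will compare leak-subtracted currents after treatment, each relative to its own baseline and its own PKA level.

My benchmate asks, "Can you count on that sorting it out in a bilayer?"

No, I can't. The procedure comes from patches, and a few rarely opening channels may give too noisy a baseline. Repeated parent recordings will show me. If they agree, I will accept 762 only when it clearly differs from them. If they scatter widely, I will do the comparison in patches.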